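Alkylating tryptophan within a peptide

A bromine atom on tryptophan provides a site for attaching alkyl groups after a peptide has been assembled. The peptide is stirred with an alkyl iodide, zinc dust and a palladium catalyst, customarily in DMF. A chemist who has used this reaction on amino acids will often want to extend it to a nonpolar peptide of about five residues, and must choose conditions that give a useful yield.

The most important choice is the solvent. Nonpolar peptides may barely dissolve in DMF, and such reactions tend to stall and shed bromine, often despite added heat or reagents. DMSO dissolves these substrates without stopping the coupling, yet gives its best results when DMF remains the larger share. For a poorly soluble peptide, begin with anhydrous 3:2 DMF/DMSO and inspect the solution at reaction concentration. Since few peptides have been examined, compare 3:1 on a small scale. Judge each by product formed, as conversion also includes debromination.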